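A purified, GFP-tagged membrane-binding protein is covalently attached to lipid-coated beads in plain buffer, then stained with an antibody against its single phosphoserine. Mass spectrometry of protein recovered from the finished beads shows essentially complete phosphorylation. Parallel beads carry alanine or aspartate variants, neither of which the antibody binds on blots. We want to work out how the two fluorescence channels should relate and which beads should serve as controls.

Use wild-type beads as the positive control and both variants as negatives. Tag signal is proportional to local protein amount, N. With accessible epitopes, background-corrected antibody signal is proportional to fN, where f is the phosphorylated fraction. In cells, f can approach zero where N peaks, so a transient phosphorylated pool elsewhere needs trapping, while a recognized aspartate mimic stains regardless of phosphatases. Here, f is approximately one, the protein cannot leave, and aspartate goes unrecognized. Staining should therefore follow GFP, and blank wild-type beads mean the run failed.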